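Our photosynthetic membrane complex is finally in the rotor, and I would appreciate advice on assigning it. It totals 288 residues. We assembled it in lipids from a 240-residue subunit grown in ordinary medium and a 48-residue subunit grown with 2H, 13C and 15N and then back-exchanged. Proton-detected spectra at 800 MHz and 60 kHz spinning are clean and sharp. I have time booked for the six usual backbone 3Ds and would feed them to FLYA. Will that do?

Yes, keep your booking as it is. If all 288 residues were labeled, I would add a 4D CO/CA pair or a 3D nitrogen-linking pair, because crowded amides would leave the software unsure which carbon shifts go together. However, only your 48-residue subunit carries the isotopes these experiments select. Its partner is effectively silent, so you have the sparse spectra of a small protein, for which ordinary carbon matching works well.

Start with (H)CANH and check that the peak count is reasonable for that subunit. Make brief test acquisitions to divide your time among the other five spectra. Supply FLYA with only the labeled chain's sequence, setting the proton tolerance to 0.07 ppm and the heteronuclear tolerance to 0.4 ppm. Ten runs of 15,000 iterations with a population of 50 are a workable choice.

Take the shifts reproduced in eight or more runs, then walk through the linked residues in the spectra to confirm them. Fill the remaining gaps by hand wherever there is signal.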